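Dear colleague,

Beside a freshly mended DNA break in yeast, new histones arrive carrying an acetyl group on lysine 56. Look for that mark and you may get a flat trace. Inhibit the sirtuin enzymes and a brief rise appears, so they are probably stripping it off.

Immunologists have a related trouble. A mouse with sluggish macrophages can have a normal number in its inflamed abdomen, possibly because they are slow both to come and to go. Neither head count reveals the traffic. Now to your proposal.

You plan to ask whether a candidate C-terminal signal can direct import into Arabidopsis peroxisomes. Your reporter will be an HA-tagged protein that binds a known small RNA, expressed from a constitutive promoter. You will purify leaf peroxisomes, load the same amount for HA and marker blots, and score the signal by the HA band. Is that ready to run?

You would be inferring entry from occupancy, and occupancy also depends on length of stay. Your reporter stands where the histone mark and macrophages stood. If it disappears soon after arriving, you will call a functional signal dead.

HA-tagged proteins can indeed carry RNA in efficiently while being plentiful in extract and almost invisible in peroxisomes. Antibodies against the protein itself do not rescue them. The evidence is limited, and degradation or export is only a suggestion, so unlike the yeast workers you have no established inhibitor to add.

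Add a signal-free line and follow the cargo. Purify both lines together from about 20 grams of fresh leaves each, checking for similar marker recovery and RNA in both extracts. Use a loading series to choose a heavier load for HA than for the marker. If the RNA reaches peroxisomes only with your signal, across biological replicates, score that signal as functional.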